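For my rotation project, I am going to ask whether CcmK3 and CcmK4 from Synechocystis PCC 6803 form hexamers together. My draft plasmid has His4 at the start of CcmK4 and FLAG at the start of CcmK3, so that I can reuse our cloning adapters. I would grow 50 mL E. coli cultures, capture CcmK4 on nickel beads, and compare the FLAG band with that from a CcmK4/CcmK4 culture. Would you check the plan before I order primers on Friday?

Both of your tags are N-terminal, and that arrangement weakens the signal for this particular pair. You could end up reporting marginal association between proteins that really do share hexamers. Leave His4 at the start of CcmK4 and move FLAG to the C-terminus of CcmK3. Don't move both tags, since two C-terminal tags give less bait and a weaker partner band.

Put each gene between its own T7 promoter and terminator, grow at 37°C, and harvest three to four hours after adding 0.2 mM IPTG. Keep your CcmK4/CcmK4 culture, and add a sample in which singly expressing cells are mixed before lysis. That sample's eluate should have no FLAG band.

Save lysate, soluble fraction and eluate for staining and blotting, and verify CcmK4 recovery before judging FLAG. Expect an intense CcmK3 band that still falls short of the control. The eluate will hold CcmK4 homo-hexamers along with mixed ones, probably mostly containing a single CcmK3.

On Friday, order the primers that put FLAG just before the CcmK3 stop codon.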